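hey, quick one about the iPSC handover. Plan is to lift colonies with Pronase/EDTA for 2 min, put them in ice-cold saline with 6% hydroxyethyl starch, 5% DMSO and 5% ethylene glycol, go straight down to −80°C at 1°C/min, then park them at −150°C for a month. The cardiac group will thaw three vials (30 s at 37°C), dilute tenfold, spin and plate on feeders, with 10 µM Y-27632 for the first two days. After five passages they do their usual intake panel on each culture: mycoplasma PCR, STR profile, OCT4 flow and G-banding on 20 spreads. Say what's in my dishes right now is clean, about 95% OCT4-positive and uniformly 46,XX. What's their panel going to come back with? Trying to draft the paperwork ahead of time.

My first thought is whether freezing could change the karyotype. I get roughly 0.7 M DMSO and 0.9 M ethylene glycol, applied cold and briefly, then diluted to 0.5% each and spun away. That is a mild exposure, and freezing injury mostly kills cells through membrane damage and apoptosis without rearranging the survivors' chromosomes. At −150°C the vials are below the glass transition, so a month adds essentially nothing.

Could recovery select a rare abnormal clone? If I assume a few hundred thousand cells per vial, even 20% recovery leaves tens of thousands of founders, and Y-27632 helps normal cells survive too. Five passages amount to roughly 15–20 doublings. A hidden variant at 0.1% would need about a hundredfold enrichment to give two spreads out of 20, or around 2.5-fold every passage. A substantial 1.5-fold advantage per passage would leave it below 1%. From a uniformly normal stock, I don't expect a detectable clone.

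The only timing that looks tight is the thaw. Thirty seconds may suit a small fill, but a millilitre usually needs a minute or two, so I'd have them warm it until only a sliver of ice remains. That bears on yield more than on the panel.

I'd draft all three cultures as mycoplasma negative, STR matching your parental line, OCT4 around 95% (roughly 90–98%, with feeders gated out), and 46,XX[20] with no clonal abnormality detected. An occasional spread missing a chromosome through slide preparation wouldn't change that reading. Just mark the entries as expected until their results arrive.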